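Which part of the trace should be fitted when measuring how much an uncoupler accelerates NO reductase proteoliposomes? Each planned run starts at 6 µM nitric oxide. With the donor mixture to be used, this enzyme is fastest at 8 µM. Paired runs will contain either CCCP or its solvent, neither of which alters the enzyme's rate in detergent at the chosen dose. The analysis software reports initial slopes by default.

The default is suitable for these runs.

Initial slopes cause trouble when an assay begins with enough NO to inhibit the enzyme. For one quinol-dependent NO reductase, that means more than about 20 µM. Its inhibition in liposomes is clear only once the gradient is collapsed, so an early comparison makes the acceleration look too small.

Here, the starting concentration of 6 µM is already below the enzyme's 8 µM optimum, and it only falls during the run. The trace never enters the inhibitory range, so searching for a later window gains nothing. The uncoupler is also acceptable, because it leaves activity unchanged in detergent, where there is no gradient to release.

Start both runs at the same NO concentration with the same donor mixture. The usual donor and leak controls still apply to any conclusion about electrogenicity, but they do not change where you fit. Take the early slopes as reported, and divide the CCCP rate by the solvent rate to obtain the respiratory control ratio.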